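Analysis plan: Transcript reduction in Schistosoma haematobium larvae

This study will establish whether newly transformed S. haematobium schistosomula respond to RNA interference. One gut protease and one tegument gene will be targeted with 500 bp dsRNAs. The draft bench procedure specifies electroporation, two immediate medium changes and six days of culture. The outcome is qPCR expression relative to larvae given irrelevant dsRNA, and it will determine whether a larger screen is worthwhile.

The primary analysis will use an added, unpulsed group kept in 30 µg/ml dsRNA throughout, because the draft procedure could make responsive larvae appear resistant. In newly transformed S. mansoni, continued soaking drives silencing, probably through early ingestion. It lowers gut and tegument transcripts by upwards of three quarters, whereas pulsing and washing largely spares the former and roughly halves the latter.

Because reports conflict and our species differs, we will test both procedures within each batch, calculating knockdown as 1 − 2^(−ΔΔCt) against identically handled controls.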